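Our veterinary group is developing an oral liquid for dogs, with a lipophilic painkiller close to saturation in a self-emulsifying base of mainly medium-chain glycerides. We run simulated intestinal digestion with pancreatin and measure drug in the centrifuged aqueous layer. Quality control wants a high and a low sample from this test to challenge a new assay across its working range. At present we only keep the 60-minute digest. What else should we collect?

These readings reflect whatever the centrifuge leaves suspended. Initially, that includes fine droplets carrying nearly all the drug. As lipase starts working, drug can sink in a temporary dense oil and precipitate, then partly re-enter the aqueous layer. Your 60-minute digest may thus represent neither extreme.

Take the high sample right before pancreatin and the low one around 5 minutes afterwards, stopping the lipase straight away. Spin them identically and leave the bottom oil behind. Evidence across drugs and media is sparse, so confirm the timing with a pilot in yours.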